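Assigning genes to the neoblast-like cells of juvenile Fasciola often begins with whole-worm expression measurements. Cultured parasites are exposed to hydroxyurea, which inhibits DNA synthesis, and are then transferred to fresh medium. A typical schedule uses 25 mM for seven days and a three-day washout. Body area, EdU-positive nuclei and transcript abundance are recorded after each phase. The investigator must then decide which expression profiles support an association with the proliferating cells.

The conventional criterion, suppression followed by rebound, presumes a reversible arrest that this schedule cannot be trusted to provide. Body growth restarts while labelled nuclei remain few, so neoblast-specific transcripts are predicted to remain depleted. Express every measurement relative to untreated animals of equal age, and retain candidates that stay low for as long as EdU counts and known neoblast markers do. Evidence is limited and does not establish permanent cell loss. Rebound becomes a valid requirement only once a final 24-hour EdU pulse confirms renewed proliferation at the chosen dose.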